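I would have read the dark stem cells in those fly gut images as having no Notch activity, and been wrong. The standard reporter shows strong signaling in neighboring cells but misses their weaker activity. A different reporter detects it, and that signal disappears when Notch is depleted.

My other reading concerned counting tumor cells in blood. One-step cytokeratin staining finds cells rich in that protein and overlooks most of the poor ones, many of which appear with brighter, two-step staining. Each standard method sets a bar that only the strong cases clear.

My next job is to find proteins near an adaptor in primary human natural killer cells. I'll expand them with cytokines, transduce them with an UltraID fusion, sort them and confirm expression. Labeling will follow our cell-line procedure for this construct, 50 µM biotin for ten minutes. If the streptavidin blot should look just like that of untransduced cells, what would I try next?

I'd be judging a new cell by a bar set for another, so a blank could conceal modest activity. Our cell line stands where the bright cells stood, and the killer cells may be the dim population. Recloning at that point could waste weeks on a sound fusion. Unlike the staining problem, though, this may be a shortage of deposited label, and brighter detection would also brighten the endogenous biotinylated bands.

Expanded primary human T cells can show nothing after the standard pulse, yet label with 500 µM over hours. I can only suspect the same of killer cells, so I'll titrate afresh. I'll try 500 µM for 16 hours, alongside two hours and both times at 50 µM, leaving the cells in normal biotin-containing medium. A usable condition should preserve viability, exceed the no-added-biotin signal, and give bands different from those of a GFP-UltraID control.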